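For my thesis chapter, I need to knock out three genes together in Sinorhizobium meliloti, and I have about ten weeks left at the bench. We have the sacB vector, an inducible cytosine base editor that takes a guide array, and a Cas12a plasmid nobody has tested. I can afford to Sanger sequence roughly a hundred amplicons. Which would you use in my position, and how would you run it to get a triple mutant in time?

I'd use the base editor, since it can hit all three genes in one round. Three sequential sacB deletions leave little slack, and untested Cas12a could consume your ten weeks.

1. In weeks 1 and 2, build an array with two guides per gene, turning Gln, Arg or Trp codons into stops in the first half of each gene, within your editor's window. Build sacB constructs with 700 to 1,000 bp arms alongside as insurance.
2. In weeks 3 and 4, conjugate, induce for 24 to 48 hours, and plate. Sequence the pooled targets to identify the weakest gene, allowing about ten reads.
3. In week 5, screen 30 colonies at that gene, then check the other two only in positives, for about 50 reads altogether.
4. In weeks 6 and 7, cure the plasmid without selection, restreak and resequence, because colonies are often mixed. Freeze two or three independent triples.
5. Use the remaining weeks for phenotyping and complementation, which guards against off-target effects.

If you only get doubles, reinduce one before curing. If a gene lacks a usable guide or shows no editing in week 4, start its sacB deletion immediately and edit the others in that background. I'd choose sacB outright if the genes are adjacent, since one deletion would remove all three.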